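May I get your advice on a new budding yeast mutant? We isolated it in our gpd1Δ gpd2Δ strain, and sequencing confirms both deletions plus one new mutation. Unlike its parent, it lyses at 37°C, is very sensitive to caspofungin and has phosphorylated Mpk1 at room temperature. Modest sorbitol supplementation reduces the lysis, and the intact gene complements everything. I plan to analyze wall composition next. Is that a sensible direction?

Yes, go ahead. These symptoms can mislead when accumulated glycerol drives up turgor and stresses an otherwise sound wall. Your cells already lack both GPD1 and GPD2, so the route to that buildup is closed, and a wall defect is the reasonable reading. Measure glucan, chitin and mannan per unit of dry cell mass, both at the permissive temperature and shortly after warming, before much lysis occurs. Compare the mutant with its immediate parent and the complemented strain, then localize the protein to narrow down its role in assembly.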